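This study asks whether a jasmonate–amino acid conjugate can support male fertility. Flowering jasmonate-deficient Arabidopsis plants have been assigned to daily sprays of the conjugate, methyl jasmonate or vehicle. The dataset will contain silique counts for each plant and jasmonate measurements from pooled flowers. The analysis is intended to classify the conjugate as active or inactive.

The only positive control is a volatile ester, which can rescue where conjugates do not. Sprayed JA-Ile essentially fails despite being the active hormone, probably because too little reaches the enclosed anthers. We will therefore add JA-Ile, applied exactly like the candidate, and examine its responding plants and siliques per plant first. Unless it rescues reproducibly, candidate failure will be classified as inconclusive and we will change the delivery or readout. Finding the candidate or its metabolites in pooled flowers will not override this rule, because bulk content does not establish effective delivery.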